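See the ratio of phosphorylated to total AKT double, and you might announce twice as much phosphorylated kinase. But long exposure to certain inhibitors can lower total AKT, for unknown reasons. Halve the total and the ratio doubles with nothing added on top.

Now take drugs that trap topoisomerases on broken DNA. Scale each enzyme's breakage curve to its own maximum, and a resistant variant can look normal, even though it breaks very little DNA. In each case, the thing we divided by has changed, inventing a gain or hiding a loss.

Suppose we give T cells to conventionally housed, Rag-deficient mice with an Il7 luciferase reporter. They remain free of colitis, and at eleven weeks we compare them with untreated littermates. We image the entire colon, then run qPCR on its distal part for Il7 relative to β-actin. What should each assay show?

Our divisor is actin, and much of it comes from the very epithelium that makes Il7. Surplus IL-7 has enlarged that epithelium, and T cells bring it back down. So expect less light. As with the rescaled curves, though, top and bottom fall together in qPCR, and anyone expecting a matching drop could wrongly declare the experiment a failure.

Cancellation alone doesn't predict a rise. For that you need a particular fact: IL-7 appears to repress its own gene through its receptor, and T cells consume IL-7. So Il7/β-actin can climb modestly in a dimmer colon. Labs have had mixed results, so check. Count the epithelial cells and ask whether light per cell follows qPCR. Then include Rag-deficient hosts lacking the IL-7 receptor, which should start with higher Il7 mRNA and stay unchanged after transfer.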